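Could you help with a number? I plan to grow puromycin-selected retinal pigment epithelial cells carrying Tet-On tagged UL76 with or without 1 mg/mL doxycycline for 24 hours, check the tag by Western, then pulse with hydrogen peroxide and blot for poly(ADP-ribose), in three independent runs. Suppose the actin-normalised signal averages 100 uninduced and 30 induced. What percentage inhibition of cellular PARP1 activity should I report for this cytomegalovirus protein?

The arithmetic gives a 70% drop, but check the doxycycline units. At 1 mg/mL, roughly 2 mM, you would be using about a thousand times the usual inducing dose. A day at that concentration should impair mitochondria and injure or kill many cells, and tetracyclines can also inhibit PARP1. Only the induced cultures receive it, so it could explain the whole drop, and actin normalisation won't correct that.

Repeat at about 0.1–1 µg/mL, checking viability and including cells lacking UL76 with and without doxycycline. Express any UL76-specific difference as reduced poly(ADP-ribose) accumulation, since the blot reflects both synthesis and breakdown. From the present design, report no percentage inhibition for UL76.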